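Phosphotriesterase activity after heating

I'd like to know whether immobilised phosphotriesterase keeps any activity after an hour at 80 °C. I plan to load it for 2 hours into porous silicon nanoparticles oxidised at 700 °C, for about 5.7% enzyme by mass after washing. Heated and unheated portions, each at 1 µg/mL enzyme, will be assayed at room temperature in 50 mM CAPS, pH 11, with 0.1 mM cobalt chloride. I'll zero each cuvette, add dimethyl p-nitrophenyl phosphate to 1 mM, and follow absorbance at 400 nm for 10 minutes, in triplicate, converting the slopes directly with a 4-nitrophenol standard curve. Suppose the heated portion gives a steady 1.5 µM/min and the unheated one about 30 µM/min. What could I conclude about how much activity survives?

Dividing 1.5 by 30 suggests 5% survival, provided that all the nitrophenol comes from the enzyme. From the moment a substrate molecule enters the cuvette, however, it is exposed to about 1 mM hydroxide, which attacks this activated triester and releases the same yellow product. Zeroing removes a starting absorbance, but does nothing about a continuing reaction.

To explain the whole heated rate, only 0.15% of the substrate needs to hydrolyse each minute. That corresponds to a hydroxide rate constant of 0.025 per molar per second, and a rough expectation for this kind of ester is a few hundredths in those units. The buffer alone should therefore give something of the order of 1 to 3 µM/min. Because substrate is barely consumed and pH is buffered, this background would be steady and reproducible, just like a little surviving enzyme.

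Cobalt species and the oxidised particle surface might add to it. However, there are only about 18 µg/mL of loaded particles, and silica is a poor catalyst for this reaction, so the surface is probably a minor contributor. Cobalt's share is less certain, but hydroxide is already sufficient.

The unheated reference also needs care. At 30 µM/min, absorbance rises by roughly 0.5 per minute in a 1 cm cuvette, so only the first two or three minutes will be reliable. Fitting all ten would understate that rate and inflate apparent survival.

The supportable conclusion is that at least about 95% of the activity is lost, with no evidence yet that any survives. The heated slope is most likely largely or entirely alkaline hydrolysis. Substrate should be run in the same CAPS and cobalt buffer, both alone and with heated enzyme-free particles, and the matched blank slope subtracted from both rates. Repeating the assay near pH 8.5 in a suitable buffer would cut hydroxide-driven background about 300-fold and allow a small true residual activity to be seen.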